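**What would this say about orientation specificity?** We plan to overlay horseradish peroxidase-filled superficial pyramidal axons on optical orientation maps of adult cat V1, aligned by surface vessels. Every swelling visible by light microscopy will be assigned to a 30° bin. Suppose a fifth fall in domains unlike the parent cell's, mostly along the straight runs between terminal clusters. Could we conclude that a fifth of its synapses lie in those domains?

**Best answer:** That inference assumes that everything with the right appearance is the thing you want. Unrelated processes often produce matching spots, and counting them all exaggerates the total wherever they collect. When gas detectors map radioactive grains in resin, air pockets and dust also give hotspots, probably through electrical discharge, and get counted as grains.

Your extra spots are swellings containing mitochondria but no vesicles. They happen to be concentrated on the straight runs, which supply most of your unlike-domain count. You would therefore make the cell's output look less orientation-specific than it is.

In these axons, roughly half of linking-segment swellings are synaptic, against nearly all in clusters. Within each orientation bin, count the two separately, weight them by 0.55 and 1 respectively, and recalculate the total too. If all 20 of every 100 swellings were on links and the other 80 in clusters, the share would be 11 out of 91, or about 12%. Report the corrected share, with the range given by linking factors of 0.4 to 0.7.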